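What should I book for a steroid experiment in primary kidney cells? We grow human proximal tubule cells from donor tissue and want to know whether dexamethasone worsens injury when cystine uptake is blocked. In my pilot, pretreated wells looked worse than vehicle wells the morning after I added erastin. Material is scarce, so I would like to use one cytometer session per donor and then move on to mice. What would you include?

Book several harvests per donor, from the first deaths until the controls are largely dead, and determine the direction of the effect at each. Your pilot may look like a head start, but controls can overtake steroid-treated cells within about eight hours. Dexamethasone lowers glutathione, which favors early death, while also inducing ferritin and reducing the iron available for lipid peroxidation.

1. Fix the pretreatment, for example at 1 µM dexamethasone for 16 hours before 5 µM erastin. Include harvests 16 and 24 hours after erastin, adjusting the range to your cells.

2. Score annexin V/7-AAD double-negative cells as alive. For each donor and time, calculate R = live fraction with steroid and erastin / live fraction with vehicle and erastin. Claim reversal only with a treatment-by-time interaction and R moving from below 1 to above 1. Area under the curve and time to half-maximal death can conceal this.

3. Verify late protection by LDH release and C11-BODIPY oxidation, and confirm rescue by ferrostatin-1 and deferoxamine. If cumulative death drops within a group, look for lost cells or regrowth.

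4. Follow ferritin heavy chain and labile iron alongside glutathione in both phases, including steroid-only wells. Use 1 µM FerroOrange for 30 minutes without serum, and read immediately, unwashed. Ferritin can already be high during sensitization, so it does not prove protection.

5. Try other inducers. Protection may appear with sorafenib or FINO2 yet be absent with RSL3 or FIN56, though exposure time could contribute.

6. Titrate the steroid and knock down its receptor, which should remove protection and blunt ferritin induction.

Reversal is known from only one cell line, so primary cells may differ. Test the still correlative iron explanation by ferritin knockdown or iron repletion. In mice, assess tubular death, creatinine and urea, and inflammation separately, because less death need not improve function.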